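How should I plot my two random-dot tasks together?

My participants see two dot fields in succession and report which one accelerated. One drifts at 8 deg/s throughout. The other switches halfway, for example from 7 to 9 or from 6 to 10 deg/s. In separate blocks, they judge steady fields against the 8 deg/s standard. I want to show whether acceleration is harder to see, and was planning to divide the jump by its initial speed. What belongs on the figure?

Best answer: Subtract 8 from the final speed at threshold, then divide by 8. Plot that beside (test speed − 8)/8 from the steady blocks, taking both from fits at one accuracy, such as 75% correct.

Consider your 7-to-9 trial. A participant can get it right just by noticing that one field finished at 9 and the other at 8, a difference of 12.5%. Your formula would label that same judgement 2/7, or about 29%. Counting the entire jump makes equal sensitivity look roughly 1.4 to 2 times worse, and your smaller denominator adds to the distortion.

For each participant, divide the rescored acceleration threshold by the steady threshold, then put a confidence interval on the ratio. Assuming independent, equal Gaussian noise on speed estimates, expect 1 if they compare final speeds and 0.71 if they compare how much each field changed. Values reliably above 1 suggest an additional difficulty. A value near 1 cannot prove which strategy they used.

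You can show the entire jump in a clearly labelled secondary panel.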